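Dear colleague,

Many processes have a best working intensity, beyond which extra effort feeds something other than the product.

People regrowing tooth enamel on a peptide coating are tempted to use very concentrated calcium phosphate. They can get a jumbled crust, probably because mineral precipitates by itself faster than the surface can guide it. A slower medium allows hard, aligned crystals.

Cell biologists meet a similar limit when they equip yeast with a receptor that delivers a chosen protein for destruction. Very high receptor levels can leave more protein behind than moderate ones, perhaps because the excess binds the protein and the destroying machinery separately. The two share no chemistry, only a response that rises and then falls, which brings me to your project.

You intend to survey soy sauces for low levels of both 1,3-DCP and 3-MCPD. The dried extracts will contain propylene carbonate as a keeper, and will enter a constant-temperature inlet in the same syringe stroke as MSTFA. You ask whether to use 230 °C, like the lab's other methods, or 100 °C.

Choosing 230 °C resembles choosing the richest solution or the most receptor. Your liner is a reaction vessel with gas flowing through it, and that setting is a hundred degrees above MSTFA's boiling point. The reagent is probably carried off before its work is done, leaving you smaller peaks and more sauces recorded as negative.

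I would choose 100 °C, with 60 seconds splitless. Both compounds can respond best there, although only at about 35–45% of full yield. This hasn't held in every lab, so inject a standard four times each at 70, 100, 130 and 230 °C, and choose by the raw area and scatter of the weaker analyte. For the survey itself, add a labelled analogue of each compound before extraction, calibrate by the same injection, and run blanks after high standards, since keeper may build up in a cool inlet.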